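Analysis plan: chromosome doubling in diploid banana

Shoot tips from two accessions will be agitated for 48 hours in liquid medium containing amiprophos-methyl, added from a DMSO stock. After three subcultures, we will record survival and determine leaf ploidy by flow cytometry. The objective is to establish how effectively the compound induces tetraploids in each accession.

The usual first calculation, the percentage of treated tips that become tetraploid, may overstate the effect, because agitation with solvent alone can yield polyploids. That background is poorly documented, so each accession will have a concurrent, equally large, identically handled DMSO-only arm. We will measure ploidy in one shoot per survivor, aiming for at least 60 per arm. The endpoint is treated minus control tetraploid yield, with a 95% confidence interval and Fisher's exact test. A low yield will be attributed to the compound only if it clearly exceeds its control.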